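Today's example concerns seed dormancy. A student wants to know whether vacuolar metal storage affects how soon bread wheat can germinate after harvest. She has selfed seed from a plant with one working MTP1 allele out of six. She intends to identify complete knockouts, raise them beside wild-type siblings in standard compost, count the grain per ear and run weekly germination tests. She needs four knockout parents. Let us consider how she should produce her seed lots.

A quick reading of her harvest would say that wheat cannot reproduce without MTP1, because the ears would probably be empty. Yet that sterility depends on zinc supply. The mutant's nodes no longer retain the excess, so plain compost roughly triples floral zinc and disables both sexes. Borrowed pollen will not help, and soil with half the zinc gives tall plants without selfed grain.

First, she should screen at least 120 seeds, because complete knockouts can be as rare as one in thirty. Siblings with one working allele stay fertile in compost and are her insurance.

Second comes the decisive move. While the plants are seedlings, she washes away every trace of compost, since a root plug brings zinc with it. Knockouts and wild types then go into sand and perlite, mixed equally by volume.

Third, she feeds three times a week until maturity with only 0.005 µM ZnSO₄, about a hundredth of normal. The solution also contains 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, with 2.5 mM MES at pH 5.8.

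Fourth, just before anthesis, she checks that pollen blackens in iodine. Starchless pollen and anthers of 2–2.5 mm, against a normal 4 mm, warn of continuing toxicity. Alexander stain could fool her, because partly filled dead pollen also goes red.

Finally, if fertility disappoints, she measures anther zinc before adjusting anything. Normal compost-grown wheat has roughly 90 mg/kg, while values above about 230 point to toxicity.

She can expect seed set like the siblings', but should verify it, because the evidence is slim and confined to one cultivar. Do not assume that other species behave this way.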